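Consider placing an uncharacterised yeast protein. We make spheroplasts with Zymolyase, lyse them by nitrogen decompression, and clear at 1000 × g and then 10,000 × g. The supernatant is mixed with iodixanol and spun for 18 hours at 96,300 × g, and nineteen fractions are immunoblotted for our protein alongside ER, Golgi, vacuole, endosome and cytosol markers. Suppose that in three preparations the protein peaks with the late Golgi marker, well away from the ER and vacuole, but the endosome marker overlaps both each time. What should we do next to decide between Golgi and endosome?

Your gradient argues against the ER and vacuole as the main location, but it cannot separate two compartments whose markers overlap. I did wonder whether differences in breakage or gradient formation were moving organelles between runs. To mislead you, they would have to move your protein independently of markers blotted from the same fractions, and do so the same way three times. That is very unlikely. The overlap probably reflects similar buoyant densities, so repeating this gradient will add little.

A more relevant concern is that the two locations are not exclusive. Late Golgi proteins such as Kex2 and Vps10 cycle through endosomes, and the yeast late Golgi also receives endocytosed material early on. This matters when choosing the test, because early FM4-64 labelling or trapping in the class E compartment of a vps4 mutant would not establish endosomal residence. It is much less troublesome if you compare steady-state distributions using Sec7 and a prevacuolar endosome marker such as Vps8.

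I would go next to live-cell colocalisation. Tag your protein at its own locus with a bright green fluorophore, and check that the fusion is intact and fractionates like the untagged protein. Image it against red-tagged Sec7 and Vps8, in separate strains or together using a third colour. Acquire the channels simultaneously or in quick succession, since the puncta move, and score the fraction of your protein's puncta carrying each marker. Predominant overlap and movement with Sec7 would place it at the late Golgi, which its peak modestly favours, while overlap with Vps8 would place it at endosomes. Substantial overlap with each would suggest cycling. If the signal is too faint, immunoisolate its membranes from the peak fractions without detergent and blot for both markers, with an untagged control.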